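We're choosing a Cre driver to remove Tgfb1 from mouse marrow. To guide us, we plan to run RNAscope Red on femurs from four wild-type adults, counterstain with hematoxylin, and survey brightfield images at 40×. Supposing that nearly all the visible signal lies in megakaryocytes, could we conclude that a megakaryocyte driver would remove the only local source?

Your choice would rest on the cells that look blank, and those are the hardest ones to see into. Against a dark background, weak signals disappear first, leaving the strongest source looking like the only one.

Megakaryocytes display abundant signal across broad cytoplasm, whereas their small neighbours are mostly tightly packed, darkly stained nucleus. You could spend months breeding mice in which many marrow cells still express Tgfb1.

So that result wouldn't establish a sole source. Brightfield hides red dots in small marrow cells, but the precipitate is fluorescent, and you can image the same fields through a TRITC/Cy3 filter without restaining. Identify cells in brightfield and count dots in fluorescence, taking thresholds from a dapB section at identical settings. Call a population "not detected" only if it stays below threshold there and a positive-control probe confirms preserved RNA.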